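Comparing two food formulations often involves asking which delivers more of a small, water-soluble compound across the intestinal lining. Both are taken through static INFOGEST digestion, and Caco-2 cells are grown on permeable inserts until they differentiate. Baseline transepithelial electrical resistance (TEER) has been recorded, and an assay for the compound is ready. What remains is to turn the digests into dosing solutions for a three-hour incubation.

Most people first remove the enzymes with a 10 kDa filter, dilute tenfold, and confirm viability by MTT. Yet living cells can form a leaky layer: this filtrate sharply reduces TEER, so absorption may be overstated.

Choose 3 kDa, which generally keeps the barrier intact at 1:10. Clarify the food digests and a water digest (4,500 × g, 10 minutes), then ultrafilter (4,000 × g, 60 minutes), both at 4°C. Filter at 0.22 µm, store at −80°C, and dilute 1:10 in serum-free, phenol red-free DMEM. Confirm that your compound survives ultrafiltration.

Findings differ between laboratories, so verify the preparation on your own washed monolayers at each planned exposure time. Divide each treated insert's after-to-before TEER ratio by the same ratio for medium-only inserts, and multiply by 100. Accept the condition only if this value and viability both reach 80% of control. Otherwise, dilute further, suspecting the digestive fluids if the water digest also fails. Only some foods are tolerated at 1:5, so that strength always needs its own trial.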